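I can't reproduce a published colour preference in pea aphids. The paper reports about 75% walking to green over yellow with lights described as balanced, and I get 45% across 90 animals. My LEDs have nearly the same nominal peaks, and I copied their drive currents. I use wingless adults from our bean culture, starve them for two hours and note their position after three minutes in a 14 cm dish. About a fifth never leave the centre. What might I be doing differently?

My best bet is that your lights aren't balanced like theirs. Equal currents can give very different outputs from different LEDs, and aphid choice depends strongly on brightness. Ask the authors what they balanced, then measure photon flux at the dish floor. The quickest check is to hold yellow fixed and test green at half, equal and double its present output, with 30 aphids each.

Next, check the scoring. If your 45% includes those staying in the centre, it becomes about 56% of choosers. First choice can also differ from position at three minutes, so film both, swapping sides in a darkened room.

If the gap persists, match their morph, starvation time and host plant, then request their clone. A fifth not moving is unremarkable.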